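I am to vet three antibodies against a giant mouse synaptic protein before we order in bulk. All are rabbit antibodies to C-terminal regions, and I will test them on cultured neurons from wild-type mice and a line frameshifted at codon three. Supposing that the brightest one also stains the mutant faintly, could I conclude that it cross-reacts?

The secondary antibody shouldn't be binding mouse immunoglobulin, since it will be an anti-rabbit one. But I would be treating a tiny lesion as total absence, when crippled things often work a little and sensitive detectors notice. An adrenergic receptor with an "uncoupling" mutation still signals when overexpressed, probably because amplification makes a few surface receptors count.

My amplifier is the brightest antibody. I could reject the best reagent for detecting real protein that the others miss.

So no, I couldn't conclude that. An early frameshift can leave up to about 10% of normal protein, probably from a later ATG, even when discovery mass spectrometry finds nothing. I need an independent deletion with its transcript verified absent, stained alongside both lines. Signal that persists there is nonspecific. Signal present in the frameshift and missing from the deletion indicates residual protein.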